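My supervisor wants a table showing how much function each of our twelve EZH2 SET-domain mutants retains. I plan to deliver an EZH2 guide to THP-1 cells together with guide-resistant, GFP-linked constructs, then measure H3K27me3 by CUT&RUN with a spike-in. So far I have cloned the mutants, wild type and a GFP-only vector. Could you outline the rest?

Clone one more construct first: inactive EZH2 Y731F, with the position checked against your isoform. It will anchor the bottom of your scale.

GFP-only cells can accumulate EZH1, which subsides when active or inactive EZH2 is supplied. They may therefore keep methylation that your mutant arms lose. If GFP-only lies a fraction f of the way from dead to wild type, using it as zero turns true activity a into (a − f)/(1 − f). Were f 0.25, a quarter-active mutant would appear to do nothing.

Run everything together, including a control guide. Sort for matched, near-endogenous expression around day 7 and harvest around day 14. Blot EZH2 and EZH1 throughout, and test PRC2 assembly by co-immunoprecipitation. Wild type should restore control-guide methylation.

For each replicate, total the normalized signal over one set of targets and tabulate 100 × (mutant − Y731F)/(wild type − Y731F). Mark unstable or non-assembling mutants separately and compare them with GFP-only, because lingering EZH1 could imitate catalysis.

How widely this compensation occurs is unknown. Give GFP-only its own row to show your f.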